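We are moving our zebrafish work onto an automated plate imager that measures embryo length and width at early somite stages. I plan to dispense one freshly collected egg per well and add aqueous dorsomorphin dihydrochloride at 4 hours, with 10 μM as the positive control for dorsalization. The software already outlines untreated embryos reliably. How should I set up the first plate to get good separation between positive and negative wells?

Load the plate with dechorionated embryos. Whole eggs are easier to dispense, but this salt at your dose and stage is reported to dorsalize them only weakly. Your positive wells could overlap the negatives however well the software performs.

Work in bulk at about 3 hours. Watch the embryos in 0.5 mg/mL pronase, and move on to three E3 rinses the moment gentle swirling starts to collapse chorions. Include the negative controls and plenty of extras. Coat the wells with 1% agarose and pre-equilibrate them with their final solutions, because the coating can appreciably dilute a small volume. Use a wide, fire-polished glass pipette to place embryos into 10 μM drug or water control at 4–4.3 hours, never exposing them to air. Keep the plate dark at 28°C. Expect moderate dorsalization, seen as elongation and later as tail defects.

Only one laboratory's qualitative observation supports this, so reserve some wells for intact clutchmates with drug or water. Compare how often and how severely each group is dorsalized before settling your workflow or raising the dose.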